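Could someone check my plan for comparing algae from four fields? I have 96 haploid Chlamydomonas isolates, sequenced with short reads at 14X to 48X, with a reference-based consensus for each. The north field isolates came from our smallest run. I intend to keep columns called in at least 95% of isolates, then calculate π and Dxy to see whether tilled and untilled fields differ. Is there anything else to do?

Your estimates would probably be too low, and the north field could look impoverished just because it received fewer reads. Low depth pulls a consensus toward the reference. Your 95% rule can disguise that while removing much of the real diversity, since polymorphic columns are the likeliest to have gaps.

Drop the rule and choose isolates by depth:

1. Mask unreliable calls isolate by isolate. Score each pair as mismatches over jointly called positions, invariant ones included.
2. Graph each isolate's depth against its distance from the reference and from a fixed panel about equally related to every field.
3. Find where distance stops climbing appreciably, and keep the isolates beyond that point. No universal threshold has been established.
4. Average their distances within fields for π and across fields for Dxy.

If the north field has fewer than two isolates left, express its π as a fraction of π among equally shallow isolates from one well-sampled field, using the same regions. Finally, redraw the graph to check that any leftover depth effect is small beside your tillage difference.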